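Dear student,

When yeast engineered to destroy a protein on adding auxin leaves some behind, it is easy to diagnose a shortage of auxin receptor. Very strong receptor expression can itself leave more, possibly by tying up target and degradation machinery separately. Something read as a sign of too little can come from too much.

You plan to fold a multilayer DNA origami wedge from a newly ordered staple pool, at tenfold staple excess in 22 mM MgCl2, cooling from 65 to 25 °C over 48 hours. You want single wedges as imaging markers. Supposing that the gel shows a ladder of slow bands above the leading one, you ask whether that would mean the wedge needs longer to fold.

It wouldn't establish that. Your incubation, like the receptor, is needed in moderation and already plentiful. A ladder could well be completed wedges joined together, probably during the warm hours after folding. Reading it as unfinished work would send you towards a longer ramp and more multimers.

Complex origami can be done in 1–4 hours, sometimes mostly above 60 °C, so extending the anneal is no safe fallback. Watch light scattering as the denatured mixture cools by a degree each half hour. Then use 15 minutes at 67 °C, visit only the temperatures with large rises, hold each until the signal flattens, and go quickly to 4 °C. If excess warmth is responsible, the ladder should fade while imaging shows intact wedges.

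Warm regards,
Your mentor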